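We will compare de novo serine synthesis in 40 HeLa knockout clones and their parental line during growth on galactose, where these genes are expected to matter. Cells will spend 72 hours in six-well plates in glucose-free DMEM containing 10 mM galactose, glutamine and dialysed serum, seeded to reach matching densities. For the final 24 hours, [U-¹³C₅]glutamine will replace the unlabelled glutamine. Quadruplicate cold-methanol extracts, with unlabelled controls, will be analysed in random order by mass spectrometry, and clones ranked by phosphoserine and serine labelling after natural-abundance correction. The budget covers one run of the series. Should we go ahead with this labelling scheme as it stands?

Your ranking will reflect serine synthesis only if the tracer reaches newly made serine in a comparable way across clones. Serine takes its carbon skeleton from 3-phosphoglycerate and its nitrogen from glutamate, through PSAT1. Glutamine therefore contributes directly to the pathway, but the atom it donates is nitrogen, which your tracer leaves unlabelled.

For glutamine carbon to arrive, it must pass through the TCA cycle to oxaloacetate, leave through PEP carboxykinase and run back up lower glycolysis. That can happen in glucose-starved cancer cells, and the slow use of galactose might favour it, so I would not assume zero labelling. However, 10 mM galactose also supplies unlabelled carbon to 3-phosphoglycerate, and heavy oxidation of glutamine does not establish how much takes the gluconeogenic route. If little does, you will be ranking values near background. If a useful amount does, a knockout that shifts the balance between galactose and glutamine will change serine labelling even when synthesis is unchanged. Phosphoserine enrichment would largely report that same carbon mixture.

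Dialysed serum removes one source of unlabelled serine, although standard DMEM still contains serine and glycine, which will dilute the signal from any tracer. Matched densities, quadruplicates, random order and natural-abundance correction deal well with technical variation, but cannot separate a change in carbon source from a change in synthesis.

With [α-¹⁵N]glutamine, the label passes to glutamate and then to serine whichever substrate supplied the skeleton. Transaminase exchange can label phosphoserine without net synthesis, but the final phosphatase step is effectively irreversible, making labelled serine the better readout.

I would not go ahead as it stands, because there is a substantial risk that your only run would rank clones by carbon source or noise. Switch to [α-¹⁵N]glutamine and compare serine labelling relative to each clone's glutamate enrichment. Before committing the series, run a short parental time course in your exact medium to choose a time when labelling is measurable and still rising.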